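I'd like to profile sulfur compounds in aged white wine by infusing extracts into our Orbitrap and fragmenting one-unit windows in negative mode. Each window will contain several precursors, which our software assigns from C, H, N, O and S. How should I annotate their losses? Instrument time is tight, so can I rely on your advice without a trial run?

Match precursor-minus-product masses against losses including P, Cl and F, then compare with your formulas. Two points need no trial: filtering by formula first hides disagreements, and a disagreeing match doesn't prove another element.

Such matches occur in terrestrial dissolved organic matter, especially for CHOS assignments, although evidence is scant and the cause unknown. For wine this is unestablished, so check your first well-fragmented peaks. Reassigning with more elements is worth trying but may resolve nothing.

Go ahead, flag repeatedly contradicted formulas as uncertain, and confirm any additional element independently before reporting it.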